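A measurement along one axis cannot separate things that land at the same point on it. The analyst sees one signal and usually credits it to the substance being sought.

A sizing column, for instance, sorts proteins by shape as well as mass. An assembly of six subunits that is compact, or tends to fall apart, can emerge where four would be expected. It then seems to confirm a four-subunit crystal structure, until mass is measured independently of shape.

Water analysts meet the problem with a minor form of the toxin microcystin. Isomers lacking a different methyl group share its mass, retention time and usual fragments, so they inflate its concentration. Only fragments that locate the missing group tell them apart.

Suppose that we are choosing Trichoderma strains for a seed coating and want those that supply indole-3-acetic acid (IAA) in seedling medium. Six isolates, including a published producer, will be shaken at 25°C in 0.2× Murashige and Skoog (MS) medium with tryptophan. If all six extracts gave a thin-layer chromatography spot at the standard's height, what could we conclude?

Height is a single axis, so every compound reaching it would inherit the expected name. The plate corresponds to the columns, and the published reputation to the persuasive crystal structure. We would risk overcounting producers and selecting strains for an ability they do not show here.

We could conclude only that something migrates like IAA. Known producers can yield no detectable IAA in dilute MS, even with abundant tryptophan, while T. virens can make a different compound at that height. The medium's effect is unexplained and does not follow from the analogies.

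Grow every isolate in both MS and potato dextrose broth, with and without 10 mM tryptophan. Spray with van Urk and Salkowski reagents (1:3) and heat at 90°C for seven minutes. Shortlist as probable producers those whose MS spot matches the standard's colour and strengthens with tryptophan, and whose MS extract activates DR5::GUS auxin reporter seedlings.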